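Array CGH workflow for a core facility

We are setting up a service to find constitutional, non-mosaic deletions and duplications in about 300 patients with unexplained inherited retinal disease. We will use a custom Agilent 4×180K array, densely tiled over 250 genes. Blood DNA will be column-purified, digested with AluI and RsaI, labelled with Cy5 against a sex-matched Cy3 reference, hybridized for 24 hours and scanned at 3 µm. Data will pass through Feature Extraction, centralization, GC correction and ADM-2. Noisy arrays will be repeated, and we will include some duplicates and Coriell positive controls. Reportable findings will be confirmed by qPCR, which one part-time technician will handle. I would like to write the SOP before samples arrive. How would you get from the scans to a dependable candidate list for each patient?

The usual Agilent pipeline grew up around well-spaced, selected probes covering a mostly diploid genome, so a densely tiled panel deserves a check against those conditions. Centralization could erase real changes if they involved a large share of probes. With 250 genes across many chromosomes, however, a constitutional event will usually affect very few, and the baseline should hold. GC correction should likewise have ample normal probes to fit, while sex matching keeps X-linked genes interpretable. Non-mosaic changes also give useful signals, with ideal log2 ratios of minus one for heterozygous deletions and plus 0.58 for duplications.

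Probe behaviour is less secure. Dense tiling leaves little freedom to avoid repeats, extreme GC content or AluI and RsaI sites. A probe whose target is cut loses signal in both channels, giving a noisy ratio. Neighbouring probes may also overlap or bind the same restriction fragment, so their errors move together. Would a stricter caller remove the resulting false calls and keep the real ones? The ADM-2 score grows roughly as the mean shift times the square root of the probe count, divided by noise. At equal noise, a drift of 0.35 over fifty probes gives about 2.5, while a true three-probe duplication gives 1.0. Raising the threshold therefore risks losing exon-sized variants first. Height separates them better, because probes in a non-mosaic variant should approach the full single-copy ratio, which shallow artefacts seldom reach.

The SOP should call at threshold 6 with Fuzzy Zero off, keeping intervals of two or more probes with an absolute mean above 0.3. As working cutoffs, require a third of the probes, and two in a three-probe call, to reach +0.5 or −0.8. Erratic probes can still pass, so inspect each profile against its flanks before qPCR.

Before locking this, run one small check: analyse a few arrays carrying confirmed variants of two to five probes both this way and at threshold 8 alone. Variants that vanish only at 8 show what tightening would cost. Variants that fail the height rule mean the ratios are compressed and the cutoffs need relaxing. If they survive while qPCR-refuted calls drop out, fix the settings.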